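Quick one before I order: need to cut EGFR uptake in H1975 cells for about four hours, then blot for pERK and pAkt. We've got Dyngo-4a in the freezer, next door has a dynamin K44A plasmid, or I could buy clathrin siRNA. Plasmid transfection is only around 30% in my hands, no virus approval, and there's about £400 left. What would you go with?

Use the Dyngo-4a, and spend the money on clathrin siRNA to confirm the result. Dyngo acts quickly across the whole dish, which suits a four-hour experiment. Skip K44A, because the untransfected 70% would swamp any effect on a blot.

Start at 30 µM with matched DMSO, adding it 30 minutes before any EGF. Wash the cells and use medium without serum or BSA, since protein binding weakens the drug. Collect at 30 minutes and at one, two and four hours. H1975 cells signal without added ligand, so include unstimulated wells. Check the block at four hours with fluorescent transferrin (25 µg/ml for ten minutes, then an acid wash), and ideally confirm EGFR retention by surface staining.

Blot for total EGFR and pEGFR alongside phospho and total ERK and Akt, because receptor loss could otherwise look like a need for endocytosis. Dyngo also has off-target effects on signalling, which is why the second method matters. If you can borrow osimertinib, 100 nM will show how much of the signal depends on EGFR.

Order a validated siRNA pool against clathrin heavy chain (CLTC), a non-targeting control and, if you can't borrow them, labelled transferrin and a small RNAiMAX. Get a quote first, as all four could exceed £400. Your plasmid efficiency shouldn't put you off, since siRNA usually gets in much more readily. Reverse transfect at 10 to 20 nM and assay at 72 hours, aiming for at least 80% knockdown by blot. If it falls short, transfect again at 48 hours and harvest two days later.

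Knockdown gives cells days to adapt and leaves clathrin-independent uptake running, so keep any EGF low, around 1 to 2 ng/ml, to favour the clathrin route. If Dyngo rounds the cells up or depletes EGFR even at shorter times, make siRNA your main approach.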